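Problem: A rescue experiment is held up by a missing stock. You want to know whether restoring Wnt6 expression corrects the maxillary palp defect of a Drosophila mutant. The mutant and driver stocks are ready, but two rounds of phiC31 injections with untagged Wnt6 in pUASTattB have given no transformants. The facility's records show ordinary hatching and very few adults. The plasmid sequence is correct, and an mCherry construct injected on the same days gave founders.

Likely cause: The construct is killing larvae or pupae. No Gal4 is needed for this, probably because background activity of the minimal hsp70 promoter supplies enough secreted Wnt6 to disturb development.

Remedy: Rebuild before booking a third round. Larger batches, more dilute DNA and rearing at 18°C can all leave you without a line.

1. Move Wnt6 and mCherry into an attB UAS vector whose cassette lies between two gypsy insulators. Start with this vector for future Wnts too.
2. Inject a normal batch of each into ZH-86Fb.
3. Tally larvae, pupae, fertile adults and founders, and expand only if survival is normal.
4. Before attempting the rescue, inspect undriven homozygotes and establish that Gal4 activates the transgene. Include mutants carrying the transgene alone, since residual expression could affect the palps.

Limits: Support for this fix is thin, and experience varies between laboratories, notably with Wg, so let your own counts decide. If deaths continue, a less leaky promoter or a removable stop cassette is a reasonable but unproven next step.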